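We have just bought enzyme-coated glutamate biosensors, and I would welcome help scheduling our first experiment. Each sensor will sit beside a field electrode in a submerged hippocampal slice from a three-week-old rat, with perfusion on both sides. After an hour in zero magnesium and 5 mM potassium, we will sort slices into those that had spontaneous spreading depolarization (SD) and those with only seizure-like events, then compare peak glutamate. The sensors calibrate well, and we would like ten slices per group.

Ordinarily you would keep recording until both groups filled, but your SD group would probably stay empty. Whatever sensor you insert, submerged rat tissue in this medium yields seizure-like events about 75% of the time and SD seldom or never, even at that age and with that perfusion.

Build the comparison in mice. With your two-sided flow, around 80% of slices should have SD, so about thirteen would supply ten. Keep the lower flow running, since the yield drops to around 20% without it. Slices with only seizure-like events will now be the scarce group, so consider comparing individual events, using seizure-like events that precede any SD. Do not fill one group with rats and the other with mice, because species would confound the result.

Put both probes in CA3 for the entire hour, and confirm SD by its large DC deflection and slowly travelling rise in light transmission. Check yields in a few animals first, as these figures have had little independent replication. If you are committed to rats, evoke SD with focal potassium and report it as evoked.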